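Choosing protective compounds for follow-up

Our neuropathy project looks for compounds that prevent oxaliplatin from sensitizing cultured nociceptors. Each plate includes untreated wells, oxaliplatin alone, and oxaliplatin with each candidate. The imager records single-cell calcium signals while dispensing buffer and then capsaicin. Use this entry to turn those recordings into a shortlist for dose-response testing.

1. Fix one ceiling, C, above pooled untreated buffer noise and below clear capsaicin signals. Choosing it first keeps the ranking from influencing it.
2. Score capsaicin responses against each well's buffer mean + 3 SD or C, whichever is lower. Sensitized cells can react to dispensing, inflating an uncapped threshold until an ineffective compound looks protective.
3. Tally buffer responses above C separately, because mechanical sensitivity may persist.
4. Shortlist compounds that return both percentages toward untreated levels across plausible values of C, so that selection does not hinge on one setting.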